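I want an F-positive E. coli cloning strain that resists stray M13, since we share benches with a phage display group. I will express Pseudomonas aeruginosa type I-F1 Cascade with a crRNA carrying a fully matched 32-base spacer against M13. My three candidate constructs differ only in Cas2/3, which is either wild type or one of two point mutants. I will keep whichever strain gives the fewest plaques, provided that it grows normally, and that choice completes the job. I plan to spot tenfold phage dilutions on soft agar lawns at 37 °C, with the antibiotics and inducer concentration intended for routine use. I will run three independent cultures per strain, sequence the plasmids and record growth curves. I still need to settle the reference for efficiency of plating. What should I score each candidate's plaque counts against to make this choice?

Any reference shared by all three candidates divides their titres by the same number, so it cannot change their order. If the stock gives 10^10 plaques per mL on a sensitive host and two candidates give 10^6 and 10^4, the second wins a hundredfold whatever I put underneath. The reference mainly has to show that the phage and plates worked that day.

I could build a non-targeting crRNA partner for each Cas2/3 variant. That would separate guided interference from side effects of expression, such as poorer piliation. But I am choosing a strain and making no claim about why it resists. Dividing out those effects could even favour a strain that gives more plaques under my working conditions. A burden heavy enough to spoil the lawn should show in the growth curves, and sequencing covers a damaged spacer or a swapped construct.

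Counting sets a more practical limit. Twenty plaques in a spot carry a little over 20% sampling error, so three cultures should resolve tenfold differences easily, while twofold is marginal with turbid M13 plaques. A 10 µL spot of that stock holds 10^8 phage, which gives me up to eight orders of magnitude to work with. If two candidates both show nothing, they tie, and either will do.

The one side effect big enough to fool me is loss of F. That would abolish plaques, leave growth normal and hand first place to a strain I don't want. If my routine antibiotics select for F, this is already covered. Otherwise I need to confirm an F marker in the winner.

The reference also has to grow on the same antibiotics, which the bare parent won't. So I'll score all three against the same F-positive parent carrying empty vector, plated alongside them with the same inducer and phage dilutions. I'm confident that is enough for this choice, and I'll keep the normally growing strain with the fewest plaques.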